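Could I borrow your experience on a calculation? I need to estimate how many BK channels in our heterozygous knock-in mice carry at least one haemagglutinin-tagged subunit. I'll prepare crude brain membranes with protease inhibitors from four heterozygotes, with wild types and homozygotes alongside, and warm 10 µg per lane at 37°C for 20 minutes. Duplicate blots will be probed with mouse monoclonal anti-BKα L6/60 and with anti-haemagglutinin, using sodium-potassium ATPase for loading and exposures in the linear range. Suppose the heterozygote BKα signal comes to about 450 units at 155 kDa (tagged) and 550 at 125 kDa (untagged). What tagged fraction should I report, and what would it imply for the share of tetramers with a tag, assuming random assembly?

I start with the two bands sharing a lane and an antibody, so loading cancels and the tagged share is 450 out of 1,000. L6/60 recognises the channel itself, so it should see both forms about equally. The haemagglutinin blot confirms the upper band's identity without entering the ratio.

Could either band include something else? An unrelated protein at 125 kDa would inflate the untagged signal, but it would also appear in the homozygotes. Even if it supplied a tenth of that band, the tagged fraction would only rise to about 48%. Similarly, an anti-mouse secondary can detect IgG from residual blood, which runs near 150 kDa if unreduced. Ordinary reducing sample buffer should separate its chains even at 37°C, and the wild-type lanes would expose any remainder. I have no reason to correct for either if those positions are clear.

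I also wonder whether handling favours one form. Gentle warming limits membrane protein aggregation, the inhibitors limit tag clipping, and clipping would again show in the homozygotes. The larger form may transfer slightly less well, but these sizes are close enough that I expect a modest bias. A true fraction anywhere from 40% to 50% gives 87% to 94% of tetramers tagged, so the conclusion would barely move.

I would report about 45% of BKα subunits as tagged. With random assembly, the chance that all four are untagged is 0.55⁴, or about 9%, so about 91% of channels carry at least one tag. Roughly 30% would carry one, 37% two, 20% three and 4% four. I would describe this as an estimate for the total membrane pool under random assembly, since crude membranes include both intracellular and surface channels.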